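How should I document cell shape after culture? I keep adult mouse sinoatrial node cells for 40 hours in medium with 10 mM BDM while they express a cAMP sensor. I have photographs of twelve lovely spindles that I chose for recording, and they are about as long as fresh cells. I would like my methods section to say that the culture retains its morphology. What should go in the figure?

Show whole fields. In BDM, expect widespread shortening and rounding by 40 hours, much as without a supplement, although a few cells still look fresh. Switch to 20 µM (S)-nitro-blebbistatin, which preserves length and spindle fraction. Ordinary blebbistatin at about 6.5 µM preserves length but loses some spindles.

Results vary between laboratories, so split your isolations among these three and unsupplemented medium. Photograph random fields at 0 and 40 hours. Plot midline length, stating which cells you included, and 100 × elongated cells / all cells, counting rounded ones too.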